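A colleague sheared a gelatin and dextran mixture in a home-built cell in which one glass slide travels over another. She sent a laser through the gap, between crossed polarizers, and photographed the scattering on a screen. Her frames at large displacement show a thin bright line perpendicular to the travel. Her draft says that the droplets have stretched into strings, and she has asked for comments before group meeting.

The claim needs a control, because the slides or optics can produce this line even between crossed polarizers. Its arrival at large displacement settles nothing, since the beam then crosses different glass.

She should photograph the empty cell at several positions spanning the full travel, keeping the beam position, polarizers, exposure and gain unchanged. A single blank at the starting position could miss the offending patch. If lines appear, she should clean the glass and optics, or find a clear stretch, and remeasure.

Any remaining artifact should be covered by fixed sectors sized from the blanks, with those pixels treated as missing, before she plots intensity against azimuth. Subtracting one blank is unreliable when the background changes with position. Her caption should identify the artifact, control and mask, and call hidden peaks unresolved.

Strings become a reasonable reading if the line is absent from every blank, survives cleaning and reloading, and follows deformation reproducibly. It should then stay unmasked. For now, the draft should call its origin undetermined.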